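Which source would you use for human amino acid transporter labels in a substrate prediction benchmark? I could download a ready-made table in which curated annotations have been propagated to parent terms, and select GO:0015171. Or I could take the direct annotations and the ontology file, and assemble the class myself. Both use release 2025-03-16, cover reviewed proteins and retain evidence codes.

The difference is whether you can see how each label was reached. Propagation treats every relationship between categories as true, and evidence codes don't test those relationships. Once the results are flattened into a table, a false inheritance looks like any other entry.

Your table would count glutamate receptors as transporters, so the benchmark would penalise models that correctly reject them.

Assemble it yourself, because GO's is_a links can be mistaken and you need to remove one. That release has glutamate-gated ion channels, GO:0004970, descending from amino acid transporters, although their cargo is inorganic ions. Read the contributing terms for whether an amino acid actually crosses the membrane. Drop GO:0004970 with everything below it, then match direct annotations to what is left. Keep proteins with separate, valid transport support, and verify that the receptors have disappeared.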